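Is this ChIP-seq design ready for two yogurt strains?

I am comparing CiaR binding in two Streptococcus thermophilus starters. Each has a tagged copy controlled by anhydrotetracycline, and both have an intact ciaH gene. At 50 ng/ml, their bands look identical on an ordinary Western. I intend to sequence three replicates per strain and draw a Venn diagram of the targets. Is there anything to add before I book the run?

The detail that stands out is the ordinary Western, which shows total CiaR but not how much is phosphorylated. Even with working kinases and identical growth, that proportion can vary by a factor of about five. Either circle of your diagram could then be missing shared sites. Some regulators lose all binding without phosphorylation, while others weaken at promoters and gain peaks elsewhere, so circle size says little about activity.

Your most useful addition is to run both starters at both low and high induction. A dose that uncovers sites in one may add background in the other.

First, check that 50 ng/ml restores regulation or gives clean peaks, and that 200 ng/ml produces more protein. Run Phos-tag gels for each strain and dose, using cold, unboiled extracts and a heated control. Divide shifted signal by the combined shifted and unshifted signal. That fraction times abundance gives only a rough indication of which starter needs more induction.

Next, process all four conditions together, with replicates and untagged and uninduced controls. Hold the thresholds constant, say enrichment over four and an irreproducible discovery rate below 0.05. A site belongs in the overlap if each starter passes at either dose. Show the individual doses too, because high induction reveals capacity to bind, while low induction may better reflect physiology.

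Then compare enrichment one site at a time alongside the gels, separating promoter from non-promoter peaks and lowering the cutoff to revisit absences. Widespread faint peaks that grow with induction over identical DNA point to overall activity. Opposing trends between the classes may also reflect phosphorylation. Try another dose if signal stays poor.

This approach rests on limited, correlational evidence, labs have had mixed results, and induction may not close the gap. Test it for CiaR by repeating ChIP-seq in a kinase-deficient mutant of the more phosphorylated starter, even if your candidates are absent at both doses. Finally, look for gene loss or promoter changes behind the remaining differences, and check targets against mutant transcriptomes.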